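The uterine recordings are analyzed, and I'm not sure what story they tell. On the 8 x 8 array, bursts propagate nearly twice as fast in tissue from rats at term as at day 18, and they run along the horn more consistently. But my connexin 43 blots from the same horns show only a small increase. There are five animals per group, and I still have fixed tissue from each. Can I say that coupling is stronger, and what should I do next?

Not yet. You can say that propagation appears faster and more consistently longitudinal at term at your electrode spacing, which is compatible with stronger coupling. The blots don't contradict that, because total connexin 43 is a poor measure of working junctions. However, velocity scales roughly with the square root of coupling in a simple cable, so coupling alone would need to rise about fourfold. Greater excitability or straighter paths could contribute.

Here is what I'd do next:

1. Check that the speed difference survives a local analysis. Winding paths at day 18 can look slow when measured straight across the array. Compare clean single fronts, away from origins and collisions, using individual spikes where possible, since burst onset also reflects recruitment. If the gap shrinks, better organization is much of your story.

2. Stain the fixed tissue for connexin 43, with a membrane marker such as wheat germ agglutinin and smooth muscle actin. Measure plaque number and area at cell borders, separately in the longitudinal and circular layers. Process everything together, score five to ten fields per layer blind, and treat each animal as one observation. More junctional plaques would explain how a small total increase could matter.

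3. Revisit the blots. Endometrium and decidua can mask a myometrial change in whole-horn lysates. Check that exposure is linear, normalize to total protein, and include the slower phosphorylated bands.

4. Plot each animal separately and check its labor status. Connexin 43 rises steeply shortly before delivery, so term animals that aren't yet laboring may show only a modest increase.

To claim stronger coupling outright, you need a functional measurement in fresh tissue, such as dye transfer or the electrical length constant. Gap junction blockers give weaker evidence because they also affect ion channels. If you can, also map a few fresh horns from each stage more finely, since fronts that fragment between electrodes can look clean and fast. That may not be happening here, but you can check by downsampling those recordings in steps and seeing whether the speed difference holds at every spacing.

If plaques increase, you can write that faster, more directed propagation across the array accompanies increased junctional connexin 43. If they don't, look next at excitability, and at bundle alignment and cell size. You can measure the last two in the same sections.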